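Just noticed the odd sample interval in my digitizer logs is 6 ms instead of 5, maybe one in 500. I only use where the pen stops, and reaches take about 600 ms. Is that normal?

Yes, that's normal, and it won't affect your endpoints. An occasional 6 ms interval usually comes from timestamps being rounded to whole milliseconds, or from the computer picking up a sample slightly late. A dropped sample would show up as a gap of about 10 ms.

At 200 Hz, a 600 ms reach contains about 120 samples, so roughly one reach in four will include a single interval that's 1 ms longer than usual. The pen is essentially stationary at the endpoint, so reading it a millisecond later gives you the same position. Even if you detect the stop with a speed threshold, the effect is negligible.

There's no need to correct or exclude anything. You can report the sampling rate as 200 Hz and carry on.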